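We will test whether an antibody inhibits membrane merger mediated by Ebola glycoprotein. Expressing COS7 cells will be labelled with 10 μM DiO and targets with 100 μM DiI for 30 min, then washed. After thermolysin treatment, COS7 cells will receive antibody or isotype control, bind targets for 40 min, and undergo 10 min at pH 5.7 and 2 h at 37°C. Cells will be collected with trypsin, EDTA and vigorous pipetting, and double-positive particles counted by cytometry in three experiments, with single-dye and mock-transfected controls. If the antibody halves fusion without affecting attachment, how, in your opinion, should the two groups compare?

If this experiment misled you despite clean controls, I would trace the error to counting every double-positive particle as a fusion event. Single-dye samples cannot reveal mixed pairs, and mock cells would miss any extra adhesion caused by the glycoprotein. Because your antibody leaves attachment intact, surviving unfused pairs would add to both groups and mask inhibition.

They would have to be numerous, though. If glycoprotein-dependent pairs equalled true fusion events, a 50% inhibition would appear as 25%. Your harvest works directly against this: trypsin cuts protein tethers, EDTA disrupts calcium-dependent adhesion, and vigorous pipetting separates the loosened cells, while fused cells remain one body. I would expect only a small residue, which you can check by looking at some harvested cells under the microscope.

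Dye could also pass between touching cells without fusion. However, DiO and DiI have long hydrocarbon chains and exchange poorly between intact membranes over a few hours. Carryover from the heavy DiI labelling should be limited by washing and appear in the mock mixture too. Hemifusion would transfer dye, but that is legitimately part of the membrane merger you are testing.

I expect the antibody group to show about half the isotype group's double-positive frequency after subtracting the mock background. The raw reduction will be somewhat smaller. For illustration, with 2% in mock and 12% with isotype, the antibody should give about 7%. That would support inhibition of lipid mixing, and the design is reasonable as it stands.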